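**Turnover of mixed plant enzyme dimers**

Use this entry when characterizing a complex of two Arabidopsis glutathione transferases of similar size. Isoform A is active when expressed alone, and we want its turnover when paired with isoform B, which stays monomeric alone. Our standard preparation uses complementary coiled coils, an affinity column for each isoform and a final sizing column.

Most people first divide rate by total dimer, but coeluting AA can constitute about half of such preparations.

1. Measure the A:B molar ratio, R, by quantitative mass spectrometry, because mixtures also show both bands. With only AA and AB, the heterodimer fraction is f = 2/(R + 1).
2. Assay AA identically, because it contributes activity. Assuming independence, k_AB = [k_obs − (1 − f) × k_AA]/f.
3. Cross-check by disrupting AA selectively and remeasuring composition. Replacing EGFR's dimerization arm spares HER2 pairing and phosphorylation while disrupting homodimers, but our enzymes need their own mutation.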